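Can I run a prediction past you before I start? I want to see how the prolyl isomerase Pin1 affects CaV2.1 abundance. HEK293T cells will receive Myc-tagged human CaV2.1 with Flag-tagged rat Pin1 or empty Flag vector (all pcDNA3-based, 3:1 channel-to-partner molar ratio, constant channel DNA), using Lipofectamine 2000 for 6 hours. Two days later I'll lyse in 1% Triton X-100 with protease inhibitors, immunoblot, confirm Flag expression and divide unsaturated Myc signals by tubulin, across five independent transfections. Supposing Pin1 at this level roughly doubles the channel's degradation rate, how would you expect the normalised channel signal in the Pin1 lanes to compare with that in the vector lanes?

I'd expect the normalised Myc signal in the Pin1 lanes to be roughly half that in the vector lanes. At steady state, abundance is the synthesis rate divided by the degradation rate constant, so doubling degradation with unchanged synthesis halves the level. If the channel is still accumulating at two days, the drop will be a little smaller, perhaps to 60–70% of control as a rough estimate.

I do wonder whether making a second protein could itself lower channel synthesis by tying up the expression machinery. That would need Pin1 to impose a substantial extra load, though. Its plasmid is only a quarter of the molecules you transfect, channel DNA is constant, and the empty vector carries the same promoter, so promoter competition is shared. The extra translation is for a protein of about 18 kDa, against well over 200 kDa for the channel. That should be minor beside a twofold change in turnover.

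So I'd go ahead as planned. Five independent transfections with unsaturated bands should resolve a drop of that size.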